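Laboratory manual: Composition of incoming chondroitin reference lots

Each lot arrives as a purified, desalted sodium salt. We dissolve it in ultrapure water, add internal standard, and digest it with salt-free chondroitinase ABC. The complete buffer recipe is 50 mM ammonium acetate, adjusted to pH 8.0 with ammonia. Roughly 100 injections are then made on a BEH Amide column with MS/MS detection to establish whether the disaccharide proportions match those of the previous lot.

Use the ordinary heat stop. EDTA is added for column protection when a digest carries calcium from its buffer or specimen, since such digests have been reported to spoil BEH Amide separation. Here, a purified sodium salt is digested in plain ammonium acetate, so there is no meaningful calcium source and no established benefit from a chelator.

1. Cap the finished digests and heat them for 10 minutes at 95 °C, which is sufficient to end the reaction.
2. Centrifuge for 5 minutes at about 3,400 × g so that precipitate will not clog the membrane.
3. Remove remaining enzyme with a 30 kDa regenerated cellulose filter. This avoids the PEG-like background that polyethersulfone or polypropylene plates can introduce.
4. Add one volume of acetonitrile in glass inserts to bring the solvent closer to the mobile phase.
5. Equilibrate the column, then run both lots with identically prepared standards and blanks so that their proportions are comparable.
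6. Reinject a control periodically to confirm steady retention and resolution, as in any long sequence.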